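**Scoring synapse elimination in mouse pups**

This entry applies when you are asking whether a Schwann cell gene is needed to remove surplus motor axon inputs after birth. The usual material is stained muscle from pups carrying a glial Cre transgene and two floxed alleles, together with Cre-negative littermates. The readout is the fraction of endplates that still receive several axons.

1. Breed Cre-positive pups without floxed alleles for the first cohort, because Cre-negative littermates cannot reveal effects of Cre, its insertion or linked variants.
2. Match age, background and muscle across all three genotypes, since these can affect timing.
3. Subtract the higher control fraction from the knockout fraction. A driver alone can account for most apparent synapse retention, as repo-GAL4 can in flies, although your mouse line's baseline is unknown until measured.
4. Backcross or replace a line with a high baseline, because extra pups cannot restore the lost range.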